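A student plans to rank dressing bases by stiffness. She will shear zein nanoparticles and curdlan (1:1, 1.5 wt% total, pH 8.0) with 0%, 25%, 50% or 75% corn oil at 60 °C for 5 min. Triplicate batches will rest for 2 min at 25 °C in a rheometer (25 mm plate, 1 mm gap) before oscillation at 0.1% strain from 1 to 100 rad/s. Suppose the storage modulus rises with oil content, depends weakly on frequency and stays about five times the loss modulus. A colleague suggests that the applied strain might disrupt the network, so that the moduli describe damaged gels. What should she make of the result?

Your colleague's concern depends on whether 0.1% strain lies outside the linear viscoelastic region. Across a 1 mm gap, that strain moves the plate rim by only about 1 µm. Polysaccharide gels and concentrated emulsions typically stay linear to roughly 1% or more, so these samples would have to be about ten times more fragile than usual. A storage modulus five times the loss modulus, with little frequency dependence, also fits an intact weak gel, although it doesn't prove linearity. To create the trend, damage would have to selectively soften the low-oil samples enough to reverse their order, which is very unlikely at this amplitude.

Loading deforms the samples far more than the oscillation does, and two minutes may not allow full recovery, particularly if the curdlan is still setting as it cools. That could shift the absolute moduli, but with the same cooling and loading history it would probably matter only for closely matched formulations. It is a poor explanation for a consistent rise from 0% to 75% oil.

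She should accept the ranking: these bases behave as weak gels and get stiffer with oil content. That is expected as particle-coated droplets reinforce the network and, at the highest fraction, pack against each other. She can compare storage moduli at one frequency, such as 10 rad/s, and state the rest time. A quick amplitude sweep on the 0% and 75% samples would document linearity, but there is no good reason to regard these gels as damaged by the measurement.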